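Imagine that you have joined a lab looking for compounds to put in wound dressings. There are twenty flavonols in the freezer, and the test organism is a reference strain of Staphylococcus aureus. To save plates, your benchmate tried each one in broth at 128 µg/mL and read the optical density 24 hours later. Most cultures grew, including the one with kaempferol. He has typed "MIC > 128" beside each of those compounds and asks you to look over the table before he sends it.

That table could be giving "greater than 128" to a compound whose minimum inhibitory concentration is 32. How? Some flavonols, kaempferol among them, can show what we call the Eagle effect. They hold the bacteria down within a narrow window, yet at two to four times the MIC, the culture may only stall and then catch up by morning. Your benchmate could have tested just above the window.

Have him change those entries to "no inhibition at 128 µg/mL after 24 hours; MIC not determined." Then get out more plates.

If you remember one thing, make it this: give every compound its own twofold series, from about 8 to 512 µg/mL, and read the whole row. Wider spacing can miss the window altogether. And why go so high? Some flavonols need more, and myricetin can kill at the top of that range with no regrowth. Kaempferol cannot tell you where its relatives work.

Match the solvent across the wells, and prepare compound blanks without bacteria, because color and precipitate also register on the reader. At each concentration, your percent inhibition is 100 × [1 − (test − compound blank)/(solvent control − medium blank)].

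Be generous about hits. Roughly 50% in any well is enough, even with full growth above it. An average across doses would bury that signal, and so would a forced sigmoid fit.

Next, take your hits through 2–512 µg/mL, diluting further if the weakest dose still inhibits. The MIC is the lowest dose that repeatedly stops growth, and you report beside it any stronger doses that don't. When you see that pattern, set it up again and record OD600 every hour for 24 hours. A real window will reproduce, and you will see temporary inhibition too.

I should warn you that the evidence here is slim, the mechanism is unknown, and labs disagree even about the same compound. Your strain may show no window, so check. If the whole row grows, you can write "MIC > 512 µg/mL."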